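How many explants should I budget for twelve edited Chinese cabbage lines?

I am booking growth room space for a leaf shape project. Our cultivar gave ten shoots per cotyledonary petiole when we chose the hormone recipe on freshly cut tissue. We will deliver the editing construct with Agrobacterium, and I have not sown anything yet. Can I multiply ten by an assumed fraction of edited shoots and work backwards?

**Best answer:** That would leave you short, because infection costs roughly half the shoots. Run an inoculated pilot first. Germinate its seed on 50 µM tenoxicam, which can give about a third more shoots. Omit the drug from co-cultivation and shoot induction, where it brings no benefit. Evidence is limited, so include a solvent control. Hold cytokinin steady and test your usual and higher NAA levels, since infected tissue can need more. Then divide twelve by the best treatment's independent edited lines per explant, counting at most one per explant, and allow for rooting losses.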